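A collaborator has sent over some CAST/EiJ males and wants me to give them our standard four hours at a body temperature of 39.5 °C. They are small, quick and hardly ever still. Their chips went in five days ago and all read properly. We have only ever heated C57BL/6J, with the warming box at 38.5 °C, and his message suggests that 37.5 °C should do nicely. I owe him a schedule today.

One degree lower sounds cautious, but strains can be about five degrees apart in what they need. The case I have in mind is C58/J, another restless mouse, for which a 33.5 °C box produces the full 39.5 °C. Our regular setting takes it beyond 40 °C, although it is normally cooler than B6. So this week's chip readings cannot choose the setting for me.

I have no figure for CAST/EiJ, and the link between activity and overheating is only a guess. Still, starting too cool costs me an afternoon, whereas starting too hot could cost animals.

I'll tell him that the first day goes to two mice at 33.5 °C. They get scanned at five-minute intervals, stretching to twenty at most once steady. Each time they settle short of the goal, I'll add between half a degree and a degree, reversing if either edges toward 40 °C. Subject to our vet's approval, distress or 40.5 °C means immediate removal and cooling. I'll book the remaining animals once both have stayed within half a degree of target for four hours.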